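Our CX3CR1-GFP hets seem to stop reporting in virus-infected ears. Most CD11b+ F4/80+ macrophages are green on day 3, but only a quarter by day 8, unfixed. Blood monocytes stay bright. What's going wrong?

The reporter is probably fine, and your gate is filling with cells that were never green. The likeliest are Ly6G+ myeloid cells, which can follow monocytes into virus-infected ears and outnumber them by day 8. They can be F4/80+, CD68+ and mononuclear, but lack CX3CR1-GFP and are probably not monocyte-derived. Eosinophils can also fall within a CD11b+ F4/80+ gate.

Repeat day 8 with Ly6G (1A8), Siglec-F, CD64, Ly6C and a viability dye, using an infected wild-type ear to set GFP background. Exclude Ly6G+, Siglec-F+ and dead cells (which leak GFP), then reassess. Add counting beads, because green cells can fall as a percentage while their number holds. Meanwhile, check existing files for high side scatter among the negatives, which suggests eosinophils.

If the negatives really are Ly6G-negative CD64+ macrophages, they have probably lowered CX3CR1 as they matured, as many dermal macrophages do. In that case, identify them by CD64 and MerTK, or use Cx3cr1-Cre fate mapping for a permanent label.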